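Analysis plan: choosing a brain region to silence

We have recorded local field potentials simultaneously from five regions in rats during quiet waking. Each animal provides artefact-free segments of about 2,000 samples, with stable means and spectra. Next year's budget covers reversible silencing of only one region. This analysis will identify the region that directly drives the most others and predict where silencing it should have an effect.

The choice depends on counting outgoing links correctly. A few nonlinear couplings can make linear measures such as partial directed coherence (PDC) invent links throughout a network. These can pass surrogate tests and create a false hub, so we will cross-check the network before ranking regions.

1. We will fit a multivariate autoregressive model, choosing its order by the Bayesian information criterion. With coefficient matrices A_m and sampling rate fs, A(f) = I − Σ_m A_m exp(−2πifm/fs). PDC from j to i is |A_ij(f)|²/Σ_k|A_kj(f)|². Each link will be tested against at least 100 phase-randomised surrogates.

2. We will compute partial mutual information on mixed embedding (PMIME), with lags covering all plausible delays. For each target, we will repeatedly select the lagged variable adding the most conditional mutual information about its future, using nearest-neighbour estimates, until the gain is insignificant. A driver scores MI(future; its selected lags | other selected lags)/MI(future; all selected lags), where MI is mutual information. Nonzero scores count as links.

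3. We will compare densities and edges. If PDC is much denser and strongly disagrees, we will suspect nonlinearity and set aside its entire network, including apparently linear parts.

4. Before adopting PMIME, we will consider whether coupling is confined to frequency bands, where PMIME can fail. Linear band-limited coupling favours PDC. If coupling appears both nonlinear and band-limited, we will report the ranking as unresolved.

5. Evidence for this approach comes from small simulated systems, varies between laboratories and supplies no density cutoff. We will therefore simulate known networks matching our segment length and spectra, with linear, quadratic and band-limited couplings. Over about 100 realisations, we will record every possible edge's detection rate. Absent edges should appear at roughly our significance level or less.

We will nominate a region only from a network whose measure passes these checks.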